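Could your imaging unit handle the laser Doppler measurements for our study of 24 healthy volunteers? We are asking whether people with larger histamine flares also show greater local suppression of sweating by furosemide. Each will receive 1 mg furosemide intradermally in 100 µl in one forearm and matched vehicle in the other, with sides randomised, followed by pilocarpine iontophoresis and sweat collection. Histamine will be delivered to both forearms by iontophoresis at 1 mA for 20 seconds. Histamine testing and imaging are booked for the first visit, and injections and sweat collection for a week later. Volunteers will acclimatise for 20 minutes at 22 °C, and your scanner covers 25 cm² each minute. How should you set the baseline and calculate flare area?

Histamine imaging comes a week before the injections, so furosemide, needle trauma and pilocarpine cannot affect the baseline. In the other direction, a flare fades within an hour or so, leaving no plausible carryover into sweating seven days later. Both forearms are therefore untreated replicates.

The delivered charge is 20 millicoulombs. Current alone can dilate vessels, but I expect that contribution to be small beside the histamine response, and everyone receives the same dose. Twenty minutes at 22 °C should also leave resting drift far below the severalfold rise within a flare.

Scan speed needs more thought. A flare spreads over the first few minutes, then changes slowly for roughly ten more. It might measure four to six centimetres across, or about 13 to 28 cm². A one-minute scan of a five-centimetre square would clip the largest responders, who matter most to the correlation. A field of ten by seven centimetres takes just under three minutes, which fits comfortably within the slow phase. Coverage is worth that extra time.

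For the boundary, a percentage of peak flux would make intense flares look artificially small. The usual threshold based on resting skin avoids this. Three standard deviations above the mean should admit under about one percent of resting pixels, less than a square centimetre here.

I would take two baseline scans of that larger field on each supported forearm after acclimatisation, then start the response scan five minutes after the current ends, with identical settings. Set each arm's threshold at its baseline mean plus three pixel standard deviations. Multiply the number of contiguous pixels above threshold, including any enclosed weal, by the calibrated pixel area, and average the two arms. My one check is that the first volunteer's flares lie inside the image borders. I am confident this routine measurement suits your schedule and will rank the volunteers usefully.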